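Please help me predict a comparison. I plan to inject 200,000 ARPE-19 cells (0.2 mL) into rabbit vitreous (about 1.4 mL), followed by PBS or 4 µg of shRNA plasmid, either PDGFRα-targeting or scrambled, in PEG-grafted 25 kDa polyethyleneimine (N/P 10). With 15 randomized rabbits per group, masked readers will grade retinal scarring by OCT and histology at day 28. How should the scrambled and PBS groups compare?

If I imagine this comparison misleading me despite clean grading, the step I would go back to is the first day, when the polymer shares the vitreous with the cells that are meant to cause the scar. Polyethyleneimine damages membranes, so it could kill part of the inoculum and reduce scarring regardless of the shRNA sequence. Day-28 histology would not show me that early loss directly.

I can size that up from the dose. Four micrograms of DNA contains about 12 nmol of phosphate, so N/P 10 requires about 120 nmol of nitrogen, or roughly 5 µg of PEI. In about 1.6 mL, that is roughly 3 µg/mL. This is an ordinary transfection concentration, whereas heavy killing generally takes several times more, even with unmodified polymer. The injected bolus will initially be more concentrated, but some polymer is bound to DNA, PEG softens its toxicity, and vitreous hyaluronan offers a large excess of competing negative charge. I would probably need to lose a substantial share of the cells to shift a scarring grade after four weeks of proliferation and host-cell recruitment, and I expect only a modest loss.

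Could the particles push scarring the other way? Plasmid DNA and cationic polymer can provoke inflammation, which promotes membrane formation. However, both groups already receive needle injuries and 200,000 foreign human cells. Assuming a low-endotoxin preparation, a single small dose should add little to that stimulus. Toxicity and inflammation could in principle cancel and hide each other, but I have no good reason to think either is large.

I therefore expect the scrambled and PBS groups to develop similar scarring, with overlapping grades for membranes, traction and detachment at day 28. The scrambled group remains the right primary comparator for attributing any benefit to the PDGFRα-targeting sequence.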